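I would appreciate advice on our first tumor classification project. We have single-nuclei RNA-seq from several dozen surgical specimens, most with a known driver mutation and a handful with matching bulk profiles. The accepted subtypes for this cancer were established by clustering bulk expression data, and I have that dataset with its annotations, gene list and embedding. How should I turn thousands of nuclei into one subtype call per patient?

The nuclei recovered from a tumor need not mirror each cell type's contribution to its bulk RNA. Tissue pieces vary, some nuclei are lost more readily, and cells hold unequal amounts of RNA. Combining them all can therefore move a patient toward reference samples with similar normal cells. Base your calls on the neoplastic nuclei, even though the reference is whole tissue.

Spend most of your effort identifying those nuclei, using marker expression together with inferred copy-number changes. Leave out immune cells, stroma, neighboring normal tissue and diploid supporting cells. Sum the remaining raw counts per patient, and note what fraction of nuclei you kept. Make a second set of sums from all nuclei as a comparison.

Process each set separately, starting with quantile normalization to the reference's log-scale distribution. Next, fit every reference gene against batch and driver genotype, with zero weight on samples that lack a genotype or are mostly normal tissue. For each gene, average the observed value minus the genotype's expected value across your genotyped tumors. Subtract that platform offset from all profiles in the set. Avoid integrating by patient, which can erase genotype differences.

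Restrict to the original clustering genes, imputing absent ones from the average of roughly 15 closest bulk samples by cosine distance. Apply the reference's centering, project into its unchanged embedding and assign the subtype of the labeled neighbors. Regard any cluster defined by adjacent normal tissue as contamination.

If a patient's two calls differ, prefer the neoplastic one and examine what was excluded. When few nuclei remain, resample them and withhold calls that fluctuate.

This has not worked equally well in every lab, and it may fail for mainly stromal or immune subtypes. Compare both versions with your matched bulk profiles, then review markers and centroid correlations. Agreement with genotype is partly built in by the correction.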